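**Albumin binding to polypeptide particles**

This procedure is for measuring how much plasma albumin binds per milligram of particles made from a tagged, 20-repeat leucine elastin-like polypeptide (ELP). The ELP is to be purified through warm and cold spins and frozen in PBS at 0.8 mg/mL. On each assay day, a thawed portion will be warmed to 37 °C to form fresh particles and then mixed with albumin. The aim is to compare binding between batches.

The assay needs a known amount of dissolved ELP at the start, and chilling alone may not supply it. There is a tagged leucine ELP of this length that remains aggregated after heating and brief cooling to 5 °C, although far longer versions dissolve. Leftover aggregates could change both the ELP dose and the surface available to albumin.

1. **Test a small portion first, because the outcome varies between labs.** Put it through the warm step and warm spin, resuspend to 0.8 mg/mL in ice-cold PBS, mix gently on ice for 30 minutes and spin cold.
2. **Run both fractions on a gel beside unheated material.** If the ELP returns to the supernatant, purify as normal. If much is in the pellet, use step 3 and confirm recovery before scaling up.
3. **Cut warm time to a minimum and bath sonicate on ice before the cold spin.** Count time on the bench, since assembly can begin at 15–20 °C. This is a workable treatment above roughly 0.4 mg/mL, though it has not been shown to beat others.
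4. **Save every cold pellet until the ELP is accounted for.** Undissolved product sediments with the contaminants.
5. **Sonicate thawed stock on ice for 30 minutes.** Keep it cold afterward, since it will precipitate again on heating.
6. **Confirm a size below about 10 nm by dynamic light scattering at 5 °C.** A sample with no visible precipitate can still hold submicron particles.
7. **Measure the ELP concentration, then warm every sample on the same schedule.** This gives the batches a common starting point.
8. **Add albumin, incubate and spin warm, alongside an albumin-only control.** Subtract the control's pelleted albumin from the sample's, and divide by the mass of pelleted ELP.

Admit a batch to the binding comparison only when its stock passes step 6.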